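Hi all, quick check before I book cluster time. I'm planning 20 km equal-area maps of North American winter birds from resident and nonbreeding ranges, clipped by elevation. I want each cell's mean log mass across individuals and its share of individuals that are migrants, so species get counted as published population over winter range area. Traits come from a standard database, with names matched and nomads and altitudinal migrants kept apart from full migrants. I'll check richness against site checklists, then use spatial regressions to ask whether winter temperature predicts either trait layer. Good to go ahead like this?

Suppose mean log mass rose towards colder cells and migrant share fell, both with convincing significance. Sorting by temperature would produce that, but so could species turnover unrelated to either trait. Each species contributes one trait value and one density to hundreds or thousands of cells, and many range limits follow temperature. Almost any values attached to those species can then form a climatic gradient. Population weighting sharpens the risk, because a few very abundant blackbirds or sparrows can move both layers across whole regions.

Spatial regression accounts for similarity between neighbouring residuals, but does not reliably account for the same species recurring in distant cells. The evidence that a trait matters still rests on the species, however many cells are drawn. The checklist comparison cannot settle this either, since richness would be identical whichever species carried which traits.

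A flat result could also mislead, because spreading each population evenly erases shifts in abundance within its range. Either result therefore depends on an earlier question, which is whether the weighted layers resemble the birds actually present. A species with a huge population may dominate cells where it is rare, and correct richness would not reveal it. Equal weights avoid that error, at the price of bias wherever common and rare species differ in their traits. Only counts can decide between the two approximations.

The empirical answer so far, from limited winter bird data, is that abundance within a site can bear little relation to traits such as mass. Equal weights can then follow averages over individuals better than population over range area does, and the population-weighted migrant share can bear almost no relation to the counted one.

The plan should change before the full run is booked. Take existing effort-corrected winter counts from widely spaced sites spanning the temperature range, and calculate mean log mass and migrant share across individuals. Compare these with both equally weighted and population-weighted values for the same cells, using R² and slope. Map and regress each trait with equal weights unless population weights fit better.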